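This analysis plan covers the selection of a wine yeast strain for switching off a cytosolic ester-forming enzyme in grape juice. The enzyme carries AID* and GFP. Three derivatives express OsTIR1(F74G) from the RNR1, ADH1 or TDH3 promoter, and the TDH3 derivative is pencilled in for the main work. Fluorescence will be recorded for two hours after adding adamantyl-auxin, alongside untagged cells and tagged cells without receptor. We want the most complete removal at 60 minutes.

ADH1 will replace TDH3 as the default. Moderate receptor expression is normally sufficient, whereas very strong expression can increase untreated degradation and leave more enzyme after auxin. Because that guidance rests on a few proteins in laboratory yeast, we will verify it in juice.

With signal F, untagged background B and receptor-free signal N, we will calculate basal loss as 1 − (F(0) − B)/(N − B) and the fraction remaining as (F(60) − B)/(F(0) − B). We will select the derivative leaving least enzyme with acceptable basal loss, even if its promoter is the weakest.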